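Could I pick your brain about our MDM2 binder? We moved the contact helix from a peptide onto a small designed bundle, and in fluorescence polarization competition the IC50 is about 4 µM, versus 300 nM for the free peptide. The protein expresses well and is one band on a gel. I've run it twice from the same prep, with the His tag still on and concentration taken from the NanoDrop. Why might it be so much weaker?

My best bet is that the bundle clashes with the rim of MDM2's cleft or holds the helix slightly askew. Superimpose your model on the p53 complex and check the Phe, Trp and Leu anchors. Trim clashing neighbors, or shift the graft one turn outward.

Next, the graft may have destabilized the bundle or made it self-associate, which a gel won't show. Run SEC and a CD melt. Poor folding calls for restoring core residues, and oligomers for making spare surface hydrophobics polar.

Concentration or the tag is less likely to explain thirteenfold, but use the sequence's extinction coefficient, check A260/A280 (about 0.6), and cleave the tag if it adjoins the helix.

Retest fresh monomer beside the peptide, including wells without MDM2 to catch tracer binding. Even a stable bundle can have splayed helices, so if it stays weak, a few single interhelical disulfides may help. Include one far from the graft, and assay each without reductant. If redesign fails, try two or three other scaffolds.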